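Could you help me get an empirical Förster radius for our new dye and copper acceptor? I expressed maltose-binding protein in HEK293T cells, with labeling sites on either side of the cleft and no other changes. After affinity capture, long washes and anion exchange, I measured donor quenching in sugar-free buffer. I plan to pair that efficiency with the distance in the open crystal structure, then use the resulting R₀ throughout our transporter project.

Most people would put the open distance straight into R₀ = r[E/(1 − E)]^(1/6). However, wild-type-pocket MBP from these cells can purify already closed, apparently holding a host ligand through washing and ion exchange. Maltose's micromolar affinity says little about how that ligand leaves. Your r could be about 8 Å too long, inflating R₀ and every transporter distance.

The evidence is thin and the ligand unidentified, so add maltose to your present sample. If it switches fully, keep it. Otherwise, proceed as follows.

1. Introduce W340A to weaken the pocket, raising the maltose Kd to about 280 µM.
2. Titrate the labeled mutant and use about 10 mM maltose for the closed state. Occupancy, [L]/(Kd + [L]), is then 97%, against 78% at 1 mM.
3. Add a pair behind the hinge, whose efficiency should fall as the cleft pair's rises.
4. Measure donor fluorescence with and without copper in each state, correcting with a construct lacking the acceptor site.

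Fit R₀ to both states only after seeing a saturable response of roughly the predicted size.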